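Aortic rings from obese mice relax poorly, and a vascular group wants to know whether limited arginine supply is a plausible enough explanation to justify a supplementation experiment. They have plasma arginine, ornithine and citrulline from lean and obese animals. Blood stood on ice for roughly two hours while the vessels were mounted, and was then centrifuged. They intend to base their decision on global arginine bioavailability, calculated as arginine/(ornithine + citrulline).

Start with circulating concentrations A, O and C. Arginase makes one ornithine for every arginine it consumes, so if an amount x is converted in the tube, the measured index is (A − x)/(O + x + C). The numerator shrinks as the denominator grows, while arginine plus ornithine stays constant.

For illustration, let A = 110, O = 65 and C = 70 µM, giving about 0.8. Two hours on ice can leave cleanly drawn mouse blood with arginine below 20 µM and ornithine above 150 µM. Setting x = 95 represents this and gives 15/230, or less than 0.1. A fatty diet itself might only bring the index to about 0.5.

Because x varies between tubes, no fixed factor removes it. Liver injury raises plasma arginase, so x could also be larger in obese mice and mimic the proposed shortage.

The solution is to keep x near zero. Collect anew, centrifuge each EDTA tube immediately, quick-freeze the plasma, store it at −80°C and deproteinize promptly on thawing. Base the supplementation decision on those values. The artifact is not well characterized, so check any unavoidable hold against immediate separation using split blood from both groups.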